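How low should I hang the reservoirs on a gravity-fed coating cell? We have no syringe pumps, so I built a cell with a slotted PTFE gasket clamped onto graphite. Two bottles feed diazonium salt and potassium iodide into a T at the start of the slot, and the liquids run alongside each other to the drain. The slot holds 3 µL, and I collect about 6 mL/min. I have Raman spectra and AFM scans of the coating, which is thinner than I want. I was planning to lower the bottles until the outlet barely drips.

Lower them only partway. At a bare drip you could end up with a single layer. Your reaction produces iodine along with aryl radicals, and iodine captures those radicals at around 10¹⁰ M⁻¹ s⁻¹. When that loss dominates, the radical level is about the production rate divided by k[I₂]. Slowing helps mixing but also lets iodine build up, whether gravity or a pump moves the liquid.

Work out residence time by dividing slot volume by drain flow. You are at 0.03 seconds. A reasonable first guess is 0.2 seconds, which needs 0.9 mL/min in total, split equally between the bottles.

Above all, test both sides of that guess. Try total flows of 0.3, 0.9 and 2.7 mL/min for five minutes apiece, and go further out if the thickest sample is at an end. If you can't spare the graphite, use the best setting you have actually measured.

Next, leave the height alone and run for longer, topping up the bottles to hold the flow steady. You get more radicals over time with no extra iodine buildup. The first layer takes under a minute, but reaching around 3 nm can take hours. If you mostly want freedom from holes, try 0.18 mL/min, or one second of residence, for an hour.

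Judge the samples with AFM capable of showing 1 nm steps, always at the same place in the slot. Scratch through to graphite if you can't find a hole. Your Raman D/G ratio indicates attachment to the substrate and misses layers added on top. Scan several places toward the drain too. If the film thickens and then thins, that fits scavenging, and I wouldn't lower the bottles further. The iodide half will probably be thinner anyway.

Should you model the cell, combine radical production, grafting, iodine formation and trapping with no-slip boundaries, and use the concentrations beside the graphite. Adjust the grafting and iodine formation constants to match your profiles, then predict a flow you didn't fit.

Iodine is the likely explanation, but it isn't proven, and the timings come from a single channel design, so trust your own flow series first. I also wouldn't carry this advice over to a reaction with no radical-consuming byproduct.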